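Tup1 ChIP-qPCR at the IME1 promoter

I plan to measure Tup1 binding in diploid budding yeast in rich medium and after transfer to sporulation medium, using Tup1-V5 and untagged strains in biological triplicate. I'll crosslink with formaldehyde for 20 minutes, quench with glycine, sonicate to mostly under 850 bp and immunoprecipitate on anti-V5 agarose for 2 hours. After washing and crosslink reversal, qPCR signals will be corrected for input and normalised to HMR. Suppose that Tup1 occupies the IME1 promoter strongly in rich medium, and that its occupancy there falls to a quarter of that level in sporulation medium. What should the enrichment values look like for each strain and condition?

A diploid cell growing in rich medium keeps IME1 repressed, with Tup1 held at the promoter by DNA-binding partners. Once it is washed and transferred, it senses the loss of nutrients and begins releasing that repression. Could handling make your rich-medium cells start this transition too? It could if they waited in water or as a pellet before fixation, but your plan includes no such wait. Formaldehyde added directly to the culture begins trapping complexes and stopping metabolism within minutes, so the 20-minute fixation is not 20 minutes of continued starvation signalling. The captured state should represent each medium well.

The other question is what that cell has at HMR, since Tup1 has been detected near silent mating loci. HMR is packaged in Sir-dependent silent chromatin in both conditions and is a reasonable background reference. A little constant Tup1 binding there would scale down both tagged enrichments by the same factor, preserving their ratio. To erase a fourfold fall, recovery of HMR would itself have to drop about fourfold after transfer, and to hide binding altogether it would have to rival the strongly occupied IME1 promoter. Neither is likely. Your input-corrected HMR values in tagged and untagged cells will show any appreciable contribution without another experiment.

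Expect the untagged strain to give values near 1 in both media, and Tup1-V5 to give strong enrichment in rich medium that falls substantially in sporulation medium while remaining above the untagged level. The specific signal should drop to about a quarter, with the raw ratio falling slightly less because background remains. If the rich-medium enrichment is E, the sporulation value should be roughly 1 + (E − 1)/4. For illustration, 13 would fall to about 4, and 21 to about 6, with the absolute values depending on immunoprecipitation efficiency.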